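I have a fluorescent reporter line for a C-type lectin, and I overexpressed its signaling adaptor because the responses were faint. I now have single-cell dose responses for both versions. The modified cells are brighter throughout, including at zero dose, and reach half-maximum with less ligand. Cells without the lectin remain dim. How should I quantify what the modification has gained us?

First find out what your zero dose means. The sensitized lectin is probably responding to glycans already in the culture, so calling those wells resting would overstate ligand-independent activity.

Pick a monosaccharide that fills the binding site without clustering receptors, and another that does not bind. For dectin-2, these are mannose and galactose at 25 mM. Maintain cells in each, alongside normal medium, for roughly two days so accumulated reporter can decay. Measure following 16 hours of mock treatment. A competitor-specific decline supports glycan recognition if an unrelated pathway is unaffected. Support for this explanation is thin beyond dectin-2, so test your lectin directly.

Then measure dose discrimination, which can worsen while brightness and EC50 improve. Bin fluorescence and calculate I = H(dose) + H(response) − H(dose, response), with H = −Σp log₂p. Maximize I over dose probabilities to get capacity. Sparse bins inflate it, so subsample at several sizes N and extrapolate against 1/N to zero. Use a bin count where estimates plateau and shuffled labels give almost no information. Claim better discrimination only if capacity rises.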